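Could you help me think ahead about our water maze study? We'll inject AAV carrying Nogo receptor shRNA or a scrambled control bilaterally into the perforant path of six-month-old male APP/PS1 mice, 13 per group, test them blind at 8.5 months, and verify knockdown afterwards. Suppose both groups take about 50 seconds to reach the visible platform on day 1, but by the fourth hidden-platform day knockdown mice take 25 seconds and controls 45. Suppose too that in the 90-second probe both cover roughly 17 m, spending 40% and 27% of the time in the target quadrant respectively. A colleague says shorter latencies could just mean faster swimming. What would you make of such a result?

Let's start with what latency responds to: the distance swum divided by speed. To turn 45 seconds into 25 along the same route, knockdown mice would have to swim 1.8 times as fast. But our probe gives us a speedometer. Both groups cover 17 m in 90 seconds, or about 19 cm/s, and an 80% advantage is very unlikely to vanish between training and probe. At that speed, the training paths are roughly 4.7 m and 8.5 m, which we can confirm from the tracks. The matching visible-platform times also argue against a gross motor or motivational difference, although first-day performance is a blunt test.

Now let's draw what we'd see with faster swimming and no memory benefit. Knockdown mice would bump into the platform sooner, cover more distance in the probe, and favour the target quadrant about as much as controls do. We have equal distances, with 40% against 27% in the target quadrant, where chance is 25%. The groups differ in where they search.

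Could something else produce that? If controls hugged the wall and knockdown mice simply ventured inward or circled at the right radius, latency could fall substantially without any knowledge of the platform's position. But those strategies spread time around the pool, so they wouldn't readily give a 15-point preference over chance for the correct quadrant with the platform removed. Likewise, enough floating to explain the controls' delay should have shortened their probe paths.

So we'd read this as better spatial learning and memory for the platform location in the knockdown group, and swimming speed doesn't explain it. We'd show your colleague the probe speeds and training path lengths alongside quadrant occupancy. With knockdown verified, the result supports the conclusion that Nogo receptor shRNA in the perforant path improves spatial memory in these male APP/PS1 mice.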